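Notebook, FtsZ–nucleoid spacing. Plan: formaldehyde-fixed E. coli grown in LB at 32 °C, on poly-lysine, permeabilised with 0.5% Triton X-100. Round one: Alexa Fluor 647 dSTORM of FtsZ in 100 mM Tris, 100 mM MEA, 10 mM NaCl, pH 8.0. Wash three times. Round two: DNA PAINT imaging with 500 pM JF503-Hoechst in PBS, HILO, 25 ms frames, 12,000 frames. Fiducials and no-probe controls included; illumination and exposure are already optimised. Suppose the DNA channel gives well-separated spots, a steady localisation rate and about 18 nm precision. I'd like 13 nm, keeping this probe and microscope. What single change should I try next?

Going from 18 to 13 nm means roughly halving the variance, so I need about 1.9 times the photons per localisation, or an equivalent cut in background. More frames would fill in the nucleoid without sharpening any individual spot. Better fiducial correction would help the FtsZ overlay, but it wouldn't improve the fit to a single binding event.

Diluting the probe is tempting, although my spots are already separate, so the only gain would be less haze. At 500 pM there are about 0.3 free molecules per cubic micrometre. Across a HILO sheet a few micrometres thick, that puts less than one molecule's worth of light under each spot, even if the free conjugate is fully bright. Halving it would leave the spot's own shot noise and the cell's autofluorescence untouched. I'd expect a nanometre or so for twice the acquisition time.

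Could I collect more light from each event with extra power or longer frames? I've already optimised both, which suggests that output has stopped keeping pace with excitation because the dye goes dark, bleaches or leaves. My steady localisation rate doesn't exclude bleaching, since fresh probe continually replaces whatever is lost. Each molecule could be giving up early while the movie looks perfectly healthy.

That leaves the medium, and plain PBS does nothing to protect an excited rhodamine. My three washes remove a buffer that might help. MEA can quench triplets and mop up reactive oxygen, while lower salt should favour the cationic Hoechst staying on DNA. The risk is that thiol instead drives JF503 into long dark states, or that tighter binding raises the nucleoid background.

I'll run round two in the same Tris, MEA and NaCl buffer as round one, freshly made, keeping the probe at 500 pM. I'll compare photons and measured precision against PBS on the same cells. I think improvement is more likely than not, though reaching the full 13 nm is less certain.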